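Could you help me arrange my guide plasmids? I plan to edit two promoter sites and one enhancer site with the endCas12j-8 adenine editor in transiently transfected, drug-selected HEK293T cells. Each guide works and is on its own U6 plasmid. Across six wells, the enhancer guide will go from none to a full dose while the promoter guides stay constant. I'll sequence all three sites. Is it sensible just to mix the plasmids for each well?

Each point on your curve will come from cells given a particular amount of each guide's template. To attribute a change in editing to the enhancer guide, you must be able to move that amount alone.

When three guides are wanted at one shared dose, I suggest a single U6 array. People tend to avoid that, or load it with tRNAs, because purified Cas12j needs its RuvC site to process arrays. In transfected HEK293T cells, though, your RuvC-dead editor edits three sites with only direct repeats between the spacers, even with no terminal ribozyme.

Your titration decides the matter differently. Changing the dose of a three-spacer array would change all three guides together, so the enhancer guide belongs on its own plasmid.

Give every well the same amount of editor and of each promoter guide. Add the enhancer plasmid at your six doses, making up the difference with empty vector so that total DNA stays constant. Select the wells alike, then plot editing at each site against enhancer guide dose. Go ahead and mix the plasmids you have.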